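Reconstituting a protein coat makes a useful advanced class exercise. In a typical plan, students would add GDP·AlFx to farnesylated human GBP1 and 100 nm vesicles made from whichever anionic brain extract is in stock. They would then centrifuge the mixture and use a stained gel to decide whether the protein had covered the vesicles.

Brain extracts are not interchangeable here. GBP1 coats brain polar lipid, whereas Folch fraction I leaves it mostly in free polymers. Both products pellet, so the gel cannot distinguish them. Begin with brain polar lipid and, because outcomes vary between laboratories, examine the class's own material by negative-stain electron microscopy beside an activated sample lacking liposomes. That control shows what free polymers look like, namely discs about 60 nm wide or stacks of them. Count a vesicle as coated when a fringe about 30 nm thick follows its contour.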